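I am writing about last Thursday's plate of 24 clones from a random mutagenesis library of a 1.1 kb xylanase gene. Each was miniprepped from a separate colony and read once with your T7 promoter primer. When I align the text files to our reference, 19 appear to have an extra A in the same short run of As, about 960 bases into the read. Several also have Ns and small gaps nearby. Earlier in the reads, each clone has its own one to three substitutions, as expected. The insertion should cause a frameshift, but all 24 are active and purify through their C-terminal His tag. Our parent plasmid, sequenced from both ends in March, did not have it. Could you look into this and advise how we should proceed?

The extra A is almost certainly a base-calling artifact. By 960 bases, Sanger peaks are broad and overlapping, so the software readily miscounts runs of one base and produces Ns and gaps. A real frameshift would also put your C-terminal His tag out of frame, yet all 24 proteins purify through it.

We suggest proceeding as follows.

1. Open a few of the .ab1 chromatograms, since the text files hide quality information. Expect merged peaks and low scores around the A run.

2. Trim the reads where quality falls below about Q20, typically at 800 to 900 bases, and realign. Earlier substitutions with clean, single peaks can be trusted.

3. Sequence from the other end with the T7 terminator primer, if your vector has that site, or use a forward primer about 600 bases into the gene. Two or three affected clones will settle the question, and your existing minipreps will do.

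4. Obtain that second read for every clone you take forward, because the last 250 to 350 bases of the gene are not reliably covered and may contain real substitutions.

If you only need the library's mutation rate, the present data are sufficient: divide the substitutions by the number of high-quality coding bases read. There is no reason to reclone or remake the library.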